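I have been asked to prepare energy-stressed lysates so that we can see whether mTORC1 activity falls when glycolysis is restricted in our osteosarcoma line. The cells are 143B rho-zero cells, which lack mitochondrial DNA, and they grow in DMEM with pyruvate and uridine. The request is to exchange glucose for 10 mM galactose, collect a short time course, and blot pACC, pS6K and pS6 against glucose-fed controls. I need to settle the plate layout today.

These cells have no mitochondrial DNA, so they cannot assemble a working respiratory chain. That decides whether galactose will produce the stress I need.

A galactose swap misleads when cells make up the missing ATP by respiring. LPS-activated dendritic cells do this: their nitric oxide production stops, respiration rises, AMPK stays quiet and mTORC1 carries on. With those cells I would have to lower glucose without supplying another sugar. Mine have no respiration to fall back on, and galactose supports little glycolysis, so the swap should cut their energy supply as intended.

I will go ahead as requested. I will wash the wells, add glucose or galactose medium with dialysed serum, and keep pyruvate and uridine the same in both. Each time point gets its own glucose control and a viability check, since these cells will not last long without glucose. If pACC climbs while pS6K and pS6 fade in living cells, I can read that in the ordinary way, as energy stress accompanied by mTORC1 inhibition.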